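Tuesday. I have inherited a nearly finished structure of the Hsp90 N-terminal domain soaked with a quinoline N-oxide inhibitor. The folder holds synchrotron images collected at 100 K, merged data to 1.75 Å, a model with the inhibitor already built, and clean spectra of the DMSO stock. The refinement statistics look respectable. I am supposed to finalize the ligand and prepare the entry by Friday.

Those spectra only tell me what entered the drop. The oxygen could have migrated onto carbon, perhaps during collection. Precedent is slight, but checking merely for oxygen loss would miss it.

I'll strip out the inhibitor and nearby waters, run a simulated-annealing omit map, verify the pose and look for oxygen all around the ring. If it appears on the carbon beside nitrogen, I'll refine the 2-quolinone alongside the N-oxide under identical settings and compare their difference maps. I'll deposit what the density shows and list what was added. A tie means keeping the N-oxide, flagged as uncertain.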